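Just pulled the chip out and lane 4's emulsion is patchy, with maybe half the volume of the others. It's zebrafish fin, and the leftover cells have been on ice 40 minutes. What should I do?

That sounds like a clog or wetting failure, and I'd rerun the sample now on a new chip. Forty minutes on ice is usually fine if the cells were healthy to begin with.

1. Take care of the good lanes first. Transfer their GEMs slowly, confirm they look uniformly opaque and start the RT incubation. Photograph lane 4's emulsion in the tip, along with the chip.

2. Get more gel beads out immediately, since they need about 30 minutes at room temperature. Keep the cells on ice and find a second thermocycler.

3. Recount the cells and check viability, aiming for above 80%, though 70% is workable. Look for clumps and fin ray fragments, the likeliest culprits in this tissue.

4. Pass the suspension through a 40 micron tip strainer, or a finer mesh if fragments remain. If there is much debris and you have cells to spare, first wash once at 300 g for five minutes in cold PBS with 0.04% BSA. Count again after straining, aiming for 700 to 1,200 cells per µL.

5. Load with fresh master mix, following the well order and avoiding bubbles. Fill unused wells with 50% glycerol as your chip's guide specifies, and start the run promptly.

Excess liquid left in lane 4's sample or bead well points to a clog, which also fits the low volume. An uneven emulsion at normal volume is more typical of a wetting failure. The rerun is the same either way.

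If the remaining cells are few but healthy, load them all and accept a lower recovery. If viability is well below 70%, dissociate fresh fin if you can. For an irreplaceable sample, put lane 4 through RT with the others as a backup, knowing that poor partitioning may make its data unusable.

Afterwards, send the photos and lot numbers to 10x support, who often replace reagents and chips lost this way.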